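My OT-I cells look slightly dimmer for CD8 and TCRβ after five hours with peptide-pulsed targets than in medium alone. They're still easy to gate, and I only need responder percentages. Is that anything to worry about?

No, that's what you'd expect. T cells internalize their TCR after recognizing peptide, and CD8 commonly drops along with it. Five hours is plenty of time to see this, especially with a strong agonist like SIINFEKL. Since the cells are still easy to gate, your responder percentages should be fine.

The only practical point is that the dimmest cells tend to be the strongest responders, so a tight gate can undercount them. A few habits take care of that:

- Draw the CD8 and TCRβ gates on your most strongly stimulated sample, wide enough to include the dim tail, and apply the same gates throughout.
- Set the positive cutoff for your cytokine or activation marker using OT-I cells with unpulsed targets if you have them, since that captures background from the targets as well.
- Backgate the responders once onto CD8 versus TCRβ, starting from all live singlets. If they sit comfortably inside your gate, you aren't losing them.

If a higher peptide dose or longer incubation ever makes the populations merge, identify the OT-I cells with a congenic marker such as CD45.1 or Thy1.1, or label the targets with a tracking dye and exclude them. Avoid relying on tetramer after stimulation, because its staining falls with the TCR.

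For this experiment, go ahead and report the percentages as they are.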